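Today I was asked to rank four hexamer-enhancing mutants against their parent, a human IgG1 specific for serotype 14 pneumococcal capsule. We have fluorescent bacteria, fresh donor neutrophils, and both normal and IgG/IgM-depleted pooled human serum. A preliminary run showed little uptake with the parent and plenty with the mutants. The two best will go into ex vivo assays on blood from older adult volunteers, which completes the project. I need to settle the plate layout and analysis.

A weak parent makes me pause, because human serum can exaggerate a mutant's advantage when the antibodies are being chosen for mice. The parent may do better with mouse complement and protect the animals. For such a project, I would put 2.5% serum from the recipient strain into the screen, with its own heated control.

These antibodies are going into human blood, though, and the project ends there. Human complement is the one they will have to work with, so the usual screen is right and mouse serum would not inform the choice.

Here is my plan.

1. I will confirm that all five antibodies bind the bacteria equally, so that I can attribute differences in uptake to the Fc changes.
2. I will titrate each one twofold from 8 µg/mL in 2.5% pooled human serum depleted of IgG and IgM.
3. My controls will be no antibody, an irrelevant IgG1, and every candidate in serum inactivated at 56°C for 30 minutes. Any uptake that depends on complement should disappear with heating.
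4. I will opsonize the fluorescent bacteria for 20 minutes at 37°C, add one neutrophil for every ten bacteria, shake for 30 minutes, and fix the samples.
5. I will record mean neutrophil fluorescence and keep the raw values. Confocal microscopy will show whether the bacteria are really internalized.
6. For each mutant, I will divide the parent concentration by the mutant concentration that gives the same uptake. If the parent never gets that high, I will use its top tested concentration and report the ratio as a lower bound.
7. I will retest the finalists in 5% normal human serum, since the volunteers' blood will also contain natural antibodies.

If the parent stays weak and the controls behave, I will accept that as its activity with human complement and send the two strongest mutants forward.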